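A hasty reader would count every drug-resistant colony of a retransformed water mould as a success, since the parent's old resistance gene was supposedly silent. But a partly silenced parent keeps enough resistance to yield colonies without any new DNA.

Similarly, cells with mutationally blocked calcium channels can go on producing calcium spikes, probably fed by an undetected trickle. The channels look dispensable, yet deleting them all soon stops the spiking. In both cases, an incomplete shutdown is mistaken for zero.

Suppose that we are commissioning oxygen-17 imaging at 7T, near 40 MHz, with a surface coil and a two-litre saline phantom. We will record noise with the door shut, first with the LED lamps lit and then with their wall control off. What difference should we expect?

This comparison also trusts an unverified zero, and whatever survives the shutdown enters both readings. Lamp drivers may stay active, as the gene and channels do, so the readings could match while both are too high, wrongly clearing the lighting. Dark lighting can add noise at deuterium's nearby frequency, probably through those drivers. For oxygen-17 this is a suspicion, to be settled against breaker isolation.

1. Have facilities identify the lighting breaker, possibly in the technical room, and approve switching it with safety systems unaffected.
2. Without transmitting, record noise with lights on, wall control off and breaker off, at fixed gain and bandwidth. Repeat the series.
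3. If breaker-off is consistently quietest, acquire all data that way.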